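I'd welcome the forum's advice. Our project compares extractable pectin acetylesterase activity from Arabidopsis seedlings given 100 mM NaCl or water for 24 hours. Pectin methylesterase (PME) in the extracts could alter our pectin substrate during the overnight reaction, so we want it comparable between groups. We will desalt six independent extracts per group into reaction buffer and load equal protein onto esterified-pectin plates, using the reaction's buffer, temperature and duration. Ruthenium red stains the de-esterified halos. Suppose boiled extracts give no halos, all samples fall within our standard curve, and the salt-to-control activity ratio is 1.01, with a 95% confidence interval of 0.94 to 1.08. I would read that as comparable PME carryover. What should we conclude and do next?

Your ratio comes from halos, which require enzyme to diffuse through the gel, remove methyl groups and leave pectin that binds ruthenium red. The question is whether those halos could match while PME action in your overnight reaction differs.

Residual salt would be the first suspect, since cations affect plant PME activity and its binding to pectin. However, you desalt both groups into the same buffer. Salt treatment might instead induce isoforms with different pH preferences or stability, but your plates use the reaction's buffer, temperature and duration, so those differences are already reflected in the measurement.

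Could the agreement reflect a ceiling or nonenzymatic staining? All samples fall within the standard curve, which argues against saturation, and boiled extracts give no halos, which argues against stainable material carried in with the protein. Equal protein loading is also the appropriate basis, assuming you load the acetylesterase reaction the same way.

Acetylesterase itself might seem able to contribute, but removing an acetyl group leaves a hydroxyl on the polymer, whereas the dye responds to the carboxylates exposed by demethylation. Indirect effects from other enzymes, or differences in isoform diffusion, remain conceivable. To mislead you, though, they would have to cancel a real PME difference almost exactly, and nothing you describe suggests that.

Finally, this is more informative than a nonsignificant test. With six independent extracts per group, your interval supports a difference between about 6% lower and 8% higher activity. PME may still modify the substrate overnight, but you needed that modification to be similar between groups, and a difference this small is unlikely to generate an appreciable acetylesterase effect.

I would therefore accept your reading with good confidence: PME carryover is comparable under your reaction conditions. Report the ratio with its interval and proceed with the acetylesterase comparison as planned.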